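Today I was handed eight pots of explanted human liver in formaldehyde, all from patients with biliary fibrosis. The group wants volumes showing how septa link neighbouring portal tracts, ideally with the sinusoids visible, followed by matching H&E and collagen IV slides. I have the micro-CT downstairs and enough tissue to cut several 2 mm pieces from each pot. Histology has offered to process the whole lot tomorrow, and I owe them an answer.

I will send just one spare piece tomorrow. Embedding everything would commit me to wax before I know what our scanner can see in it.

Unstained paraffin deserves a fair attempt, since it can reach cellular detail. With our weak source, that means a narrow core, a scan lasting overnight or longer, drift correction and phase retrieval. Other labs have had uneven success, and liver can be troublesome, so I will have the core sectioned and stained for comparison. If I can track sinusoids from slice to slice, wax will do.

If I cannot, eosin is tempting, but it may add little and restrict later analyses. Freeze-drying the unstained tissue makes more sense, as air gives about three times the density difference that wax does. I need to ask whether our dryer accepts ethanol, then use offcuts to choose acid concentration, timings and scan settings.

The tissue is already fixed, so I will measure it, acidify it with acetic acid, and wash it in phosphate-buffered saline and then ultrapure water to clear the salts. Next I will dehydrate it in ethanol, snap-freeze it and lyophilise until the weight stops changing. It must sit rigidly in a dry, capped, thin-walled holder, without glue or wax wicking in.

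I want several voxels spanning each sinusoid. I get voxel size by multiplying the effective detector pixel size by R1/(R1 + R2), where R1 is source to sample and R2 is sample to detector. After the dry scan, I will rehydrate, embed in paraffin, section and stain, then line up slides by their vessels, expecting some distortion.

I must warn the group that pieces could end at two-thirds of their length, roughly 30% of their volume, though the architecture should mostly hold. Both requested stains should survive, but the evidence is slender. I will therefore remeasure every dried piece, look for cracks and ice damage, and compare staining with an adjacent piece processed the ordinary way.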